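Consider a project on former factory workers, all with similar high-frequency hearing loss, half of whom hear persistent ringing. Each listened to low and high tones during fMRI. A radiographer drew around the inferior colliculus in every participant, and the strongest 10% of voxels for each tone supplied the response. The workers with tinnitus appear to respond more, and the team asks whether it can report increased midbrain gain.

The claim remains provisional until it has been tested with a second outline. Matching the workers on hearing does not ensure that the measurement treats them alike. Replacing drawn boundaries with a common template can lower patients' values more than controls' values, and with a template and one fixed voxel set an apparent excess may disappear. Good overlap between the boundaries offers little protection, because only a handful of voxels enter the average.

Begin with the boundary, which seems to be the more influential choice. Obtain both an atlas mask and drawings made without knowledge of diagnosis. Record which analysis is primary before extracting anything further, and disclose what has already been seen.

Cross these masks with two selection rules. One keeps the top 10% by each tone's t-statistic. The other keeps the top 10% by an omnibus F-test of both tones against baseline. Only the latter suits tone comparisons or connectivity, since the former can pick different voxels for each tone. As protection against selection bias, also average the entire mask or choose voxels from independent runs.

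Express every response as 100 × mean condition coefficient / mean baseline signal, taking both from identical voxels. Using the same workers and statistical model throughout, tabulate both group means, the difference and its confidence interval. Compare entries that differ only in boundary, then entries that differ only in selection.

Next, compute drawn minus template amplitude for each worker and compare that quantity between groups. This tests whether method and group interact, which two p-values on opposite sides of 0.05 cannot show. Where entries conflict, examine each group's mask volumes, registration and temporal signal-to-noise, and look for selected voxels outside the colliculus.

An increase of similar size under both boundaries can be stated firmly, although poor sound tolerance could still explain it. Otherwise, report dependence on method. This sensitivity rests on thin evidence and its cause is unknown, so disagreement does not prove the increase false.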